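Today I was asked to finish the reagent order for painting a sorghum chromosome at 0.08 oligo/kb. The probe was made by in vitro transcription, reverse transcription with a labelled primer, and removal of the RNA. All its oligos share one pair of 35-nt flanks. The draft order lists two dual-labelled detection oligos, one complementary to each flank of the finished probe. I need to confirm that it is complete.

A hurried correction to four secondaries would buy two oligos with no probe to bind. Four are useful with double-stranded PCR paints, where both strands reach the chromosome and expose four different flanks. Our reverse transcription leaves a single DNA strand, so only two flank sequences are present. The listed pair covers both, already allowing the maximum of five dyes per strand, including the primer's. Their complements would merely compete with the probe for them. I will approve the order as written and hybridize with those two as usual.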